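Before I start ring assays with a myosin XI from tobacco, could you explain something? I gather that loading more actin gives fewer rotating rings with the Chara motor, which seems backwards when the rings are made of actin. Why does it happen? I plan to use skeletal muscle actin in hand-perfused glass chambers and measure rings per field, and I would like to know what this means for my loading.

The likeliest reason is that perfusion lines filaments up into streams, which high density then stabilises. It could also be that crowding alone hinders rings. The outcome is clear for the Chara corallina motor domain: going from about 15 filaments/µm² to three to five times as many gives more streaming and fewer rings, and extends a 10-minute wait to roughly 20–30 minutes. Moderate loading helps under either explanation.

Those numbers may not carry over to tobacco myosin, so find its own working range. First add enough motor that the curvature of isolated filaments levels off. From that single preparation, make chambers with 1, 2.4 and 7 µM actin, taking care to pipette each in the same way. Include tracer filaments, and convert their count to total density by dividing by area and labelled fraction. Survey several fields 10, 25 and 45 minutes after ATP, extending to at least 90 if gliding is slow. A complete absence of rings should send you back to check curvature. Let the highest ring count guide your routine loading.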